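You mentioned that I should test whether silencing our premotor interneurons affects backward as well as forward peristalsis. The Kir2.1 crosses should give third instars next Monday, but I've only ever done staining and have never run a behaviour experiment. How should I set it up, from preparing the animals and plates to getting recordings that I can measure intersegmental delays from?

Use channels to keep forward crawling straight, and a dental floss tie to induce backward runs, which are otherwise rare. Cast 2% agarose over roughly 1 mm wire or fishing line, and practise loading and knot tightness on spare larvae this week.

On Monday, rinse feeding third instars and acclimatise them for ten minutes at 25 °C. Test about 15 each from the cross and both parental controls, blinded and interleaved.

Load each into a damp channel under a coverslip and film the ventral denticle belts at 30 to 60 fps. Record ten forward waves, then tie one floss filament snugly around the thorax and leave it on. Transfer to thin 0.8% agarose, invert the dish, wait 30 seconds and film for two minutes, aiming for five straight backward waves. If tying fails in practice, use up to five bristle touches to the head in the channel for all groups. Count failures too, as they may be your phenotype.

In Fiji, measure delays between contraction onsets in neighbouring abdominal segments, both raw and divided by wave duration, then average per larva and direction.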